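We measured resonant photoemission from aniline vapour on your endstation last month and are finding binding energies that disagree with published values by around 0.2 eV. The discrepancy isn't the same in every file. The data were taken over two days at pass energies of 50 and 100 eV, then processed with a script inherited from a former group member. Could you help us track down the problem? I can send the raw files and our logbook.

Yes, please send the files, logbook and script, plus the published values you used. My first suspect is the script's calibration. Plot photon energy minus raw kinetic energy for a few files and see what the error follows:

1. If it appears only after processing, mainly on resonance, the script probably pins an aniline band whose shape changes, obscuring its origin. Use off-resonance offsets at the same analyser settings instead. Or, if overlays show that another band keeps its shape, pin its peak to that peak's off-resonance binding energy.
2. If it follows pass energy, calibrate 50 and 100 eV separately.
3. If it follows time or pressure, interpolate between reference scans taken under similar conditions.

Background water at 12.62 eV makes a handy independent check, where visible. Also check whether the published values are adiabatic or vertical, since these differ by about 0.3 eV for aniline's first band.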